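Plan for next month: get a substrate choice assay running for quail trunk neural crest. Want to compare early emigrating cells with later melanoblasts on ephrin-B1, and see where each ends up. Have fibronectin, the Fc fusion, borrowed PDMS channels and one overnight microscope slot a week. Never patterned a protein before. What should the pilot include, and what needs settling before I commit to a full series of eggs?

I'll use the pilot to establish that I can make sharp, active stripes and obtain two distinct populations. Early crest should avoid ephrin-B1, giving me a positive control, while melanoblasts should tolerate or prefer it.

Week one needs no eggs. I'll seal clean, dry PDMS onto a dish, draw fluorescent protein through, and check for leaks and for lanes about 50 to 100 µm wide. Then I'll precluster ephrin-B1-Fc with fluorescent anti-Fc at about 2:1 by mass for an hour, coat for an hour at 37°C, flush, peel, and cover everything with fibronectin at 20 µg/mL. Fibronectin staining will show whether both lanes are equally coated. If the channels keep leaking, I can stamp the protein instead, then recheck its activity.

In week two, a dozen or two eggs should cover 3, 10 and 50 µg/mL plus Fc control stripes matched to each dose. The top dose is there because holding cells on a stripe may take more protein than repelling them, so early avoidance alone can't set the dose for melanoblasts. I'll take trunk neural tubes at about stages 13 to 15 and use the first 12 to 18 hours of outgrowth as early crest. Moving the tubes to fresh dishes and collecting later outgrowth should enrich for melanoblasts, which I'll check with MITF or MelEM. Staggering the eggs lets me replate both populations sparsely on the same day, in the same medium. I'll lift them with EDTA, since trypsin can strip receptors.

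Fixed dishes at about 2 and 18 hours will separate attachment from later sorting. I'll score the fraction of nuclei on ephrin against the fraction of area it covers. The week three microscope slot goes to the best dose and its control, imaged every 5 minutes, because even occupancy could hide changes in speed or pausing.

Before committing, I want no bias on Fc, reproducible early avoidance, mostly marker-positive melanoblasts, and a fixed dose and scoring rule. If melanoblasts look indifferent, I'll retitrate for them and try less fibronectin, which could mask an adhesive preference. The full series then needs at least three independent egg batches.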